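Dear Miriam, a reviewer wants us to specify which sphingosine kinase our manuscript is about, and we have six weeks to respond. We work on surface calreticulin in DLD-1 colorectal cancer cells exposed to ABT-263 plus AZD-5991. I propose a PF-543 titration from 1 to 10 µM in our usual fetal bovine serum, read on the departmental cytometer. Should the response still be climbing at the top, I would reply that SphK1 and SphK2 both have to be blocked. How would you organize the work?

I would spend those weeks on a lower dose and on knockdowns. In your system, enhancement does keep climbing through the micromolar range in ordinary serum, but PF-543 hits both kinases there, so the curve can't show that both are required. Give the same cells and drugs 100 nM in delipidated serum, meaning serum with its lipids removed, and calreticulin rises about 40% above the drugs alone. That dose is selective for SphK1, which is therefore probably enough. Whether it also suffices in your usual serum remains open, so run both.

1. Seed in complete medium. After 24 hours, rinse and change to 5% ordinary or 5% delipidated serum from a single lot.
2. Adjust the death drugs until both media give a similar signal below the maximum. In delipidated serum, begin with 0.25 µM ABT-263 and 0.125 µM AZD-5991.
3. Apply vehicle, 100 nM PF-543 or 5 µM PF-543 for 20–24 hours, each with and without the death drugs. The high dose is your nonselective positive control.
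4. Stain for surface calreticulin. For each medium, calculate the signal with drugs and inhibitor divided by the signal with drugs alone.
5. Stay with ordinary serum if 100 nM enhances there, and adopt delipidated serum if it enhances only there. If both fail, examine the 5 µM wells and establish that SphK1 was inhibited before invoking SphK2 or another target.
6. Knock down SphK1 and SphK2 separately, and repeat with and without 100 nM. Depleting the true target should raise the signal by itself and leave the inhibitor little further effect.

Don't substitute SphK1 overexpression. It weakens the nanomolar effect in DLD-1, but it also lowers drug-induced calreticulin with no inhibitor present, so it cannot identify the target. Send the reviewer the two-serum comparison, and name the isoform that the knockdowns support.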